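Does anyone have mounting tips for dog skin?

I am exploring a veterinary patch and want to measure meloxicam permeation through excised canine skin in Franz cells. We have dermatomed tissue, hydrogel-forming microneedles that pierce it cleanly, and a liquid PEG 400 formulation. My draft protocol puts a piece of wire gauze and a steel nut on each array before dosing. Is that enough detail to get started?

Change the mounting first. Gauze and a nut can let the needles slip free before tissue water swells them, producing zeros that you might blame on dog skin.

Seat the array in the skin within a roughly 0.5 mm spacer ring, so that it can expand. Bridge the ring with a stiff open grid, lock that under the donor with the cell clamp, and then flood with formulation. Experience with this mounting is limited and comes from piglet skin, so check in a trial cell that your needles swell and remain inserted.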